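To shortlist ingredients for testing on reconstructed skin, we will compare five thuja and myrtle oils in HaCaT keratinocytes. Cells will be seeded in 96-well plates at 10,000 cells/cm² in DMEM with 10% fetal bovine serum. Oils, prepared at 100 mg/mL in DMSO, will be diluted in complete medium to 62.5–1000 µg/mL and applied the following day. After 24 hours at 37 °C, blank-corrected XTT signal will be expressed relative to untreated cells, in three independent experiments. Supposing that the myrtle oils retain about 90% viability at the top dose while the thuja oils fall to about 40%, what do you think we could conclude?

The first thing to check is the solvent. Diluting a 100 mg/mL stock to 1000 µg/mL leaves about 1% DMSO, which can modestly depress keratinocyte metabolism over 24 hours, and an untreated reference does not correct for that. However, every oil carries the same DMSO concentration at a given dose. The myrtle wells retain about 90% of the signal with that solvent present, so DMSO alone probably costs no more than roughly ten percentage points. To explain the thuja result it would have to cost about sixty, with every myrtle oil somehow reversing the damage. That is implausible. A 1% DMSO control would show whether the small myrtle decrease is due to solvent, but would be unlikely to alter the ranking.

Exposure is the other consideration. Essential oils evaporate and partition into serum proteins and plastic, so cells receive less than the nominal dose, and vapour can reach neighbouring wells. Both kinds of oil are rich in volatile monoterpenes and are subject to these losses. Differences between them could affect the size of the gap, while vapour transfer would tend to narrow it. This limits claims about intrinsic potency, but does not undo a fifty-point difference under the same application conditions. Sealing plates and separating the oils is sensible.

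The supported conclusion is that these thuja oils reduce HaCaT metabolic viability substantially more than these myrtle oils at a nominal 1000 µg/mL over 24 hours. The thuja oils reach half-maximal signal somewhere below that dose, to be located from the dilution series, whereas the myrtle IC50 values lie above the tested range. XTT does not separate killing from slowed growth or metabolism, but that distinction is not needed for this shortlist. The myrtle oils are the reasonable ones to advance to reconstructed skin, where tolerance at intended use concentrations can be assessed.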